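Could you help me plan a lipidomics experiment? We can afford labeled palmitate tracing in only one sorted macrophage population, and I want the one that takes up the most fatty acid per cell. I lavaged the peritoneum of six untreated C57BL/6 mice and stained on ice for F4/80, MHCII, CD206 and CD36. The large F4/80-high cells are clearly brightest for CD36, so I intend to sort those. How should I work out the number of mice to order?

Settle the population before ordering, because you will probably want the scarcer MHCII+CD206+ cells. In the naive peritoneum they take up more BODIPY C16 than the large residents, despite weaker CD36 staining on ice. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, so your stain may understate what they have available during uptake.

1. Run an uptake pilot, and let it decide the sort. Give one million cells 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Wash twice in cold buffer containing BSA, stain for viability, F4/80, MHCII and CD206, and acquire at once. Compare the populations within each mouse.

2. Stain CD36 on a chilled aliquot and on one warmed for 20 minutes. Subtract background and divide warm by cold separately for each population, since residents dominate a pooled value. A ratio above one suggests that your original stain understated availability.

3. Fix and permeabilize spare cells, then stain for CPT1A, SDHA, ACC1 and G6PD for two hours at 4 °C with Fc block. Expect the first two, which are catabolic, to favor the small cells, and the anabolic pair to favor residents.

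4. Look up Cd36 and Pparg in any matching transcript data. Both should be higher in MHCII+ cells. If transcripts and enzymes agree, trust their prediction over the surface stain.

5. Read the pilot's mitochondrial dyes. Higher TMRM with similar MitoTracker signal in the small cells would fit more active catabolism.

Then divide the cells your facility needs per sample by the chosen population's post-sort yield per mouse, round up, and multiply by the number of independent samples. When you write this up, remember that an internal CD36 pool is still a hypothesis, CD36 dependence requires blockade or deletion, and uptake alone does not establish oxidation.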